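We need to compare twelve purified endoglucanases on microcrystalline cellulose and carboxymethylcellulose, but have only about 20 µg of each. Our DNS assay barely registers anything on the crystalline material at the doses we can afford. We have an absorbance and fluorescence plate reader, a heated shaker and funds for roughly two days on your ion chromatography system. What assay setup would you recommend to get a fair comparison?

I'd use the bicinchoninic acid (BCA) reducing-sugar assay, which detects a few micromolar sugar, and save chromatography for the crystalline digests.

1. Compare equimolar enzymes in triplicate, in 50 mM acetate, pH 5, at 40 °C, if all tolerate it.
2. Use 1–10 nM enzyme on 0.5% carboxymethylcellulose for 10–30 minutes, taking initial rates.
3. Shake 100 nM enzyme with 200 µl of 1% thoroughly washed cellulose in low-binding tubes, sampling at 2, 6 and 24 hours. Triplicates consume about 3 µg at 50 kDa.
4. Develop supernatants at 75 °C for 30 minutes and read at 560 nm against cellobiose. Include substrate-only and enzyme-only blanks, since protein reacts too.
5. Run the 36 endpoints by HPAEC-PAD with glucose to cellohexaose standards.

Rank each substrate separately. If protein background is troublesome, use the less sensitive PAHBAH assay.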